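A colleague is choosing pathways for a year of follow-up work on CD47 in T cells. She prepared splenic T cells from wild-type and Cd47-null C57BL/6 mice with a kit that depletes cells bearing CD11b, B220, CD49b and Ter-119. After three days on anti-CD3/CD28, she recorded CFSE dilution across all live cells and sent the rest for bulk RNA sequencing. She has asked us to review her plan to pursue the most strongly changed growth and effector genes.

These profiles are made from whatever survives depletion and then grows in the well. Immature NK cells lacking CD49b, CD11b and B220 survive this kit, and Cd47-null spleens hold more of them. They also divide in stimulated cultures, especially knockout ones. Her top genes could therefore reflect a different cell mixture.

Before choosing pathways, she should stain both genotypes for viability, CD3, CD4, CD8 and NK1.1, directly after isolation and again on day three. If no cells were saved, this means repeating the preparation. The key comparison is the percentage of live singlets that are NK1.1+ and negative for the three T-cell markers. She should then read CFSE within NK1.1-negative CD4+ and CD8+ cells.

Bulk RNA cannot be gated. If carryover differs, she should sort NK1.1-negative CD4+ and CD8+ cells from both genotypes before stimulation, recheck purity and retest her candidates. How much the carryover distorts such results is not established, so the genes worth a year of work are those whose differences persist in the cleaner cultures.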